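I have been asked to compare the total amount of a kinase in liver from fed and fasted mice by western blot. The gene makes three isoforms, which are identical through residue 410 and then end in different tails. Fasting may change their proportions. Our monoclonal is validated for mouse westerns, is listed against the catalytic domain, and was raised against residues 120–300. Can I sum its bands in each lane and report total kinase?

Three tails and a possible change in their proportions make me want to check what this antibody can see. A domain label can mislead when the immunogen continues into an alternatively spliced tail. One monoclonal against fly Mmp1 misses an isoform containing the advertised domain, yet detects another that shares part of the immunizing tail. If my immunogen crossed such a boundary, I would group identical proteins, align each with the whole immunogen, and separately test any partial match that mattered.

Mine ends at residue 300, though, and the isoforms do not diverge until after 410. Each contains the entire immunogen. Wherever the antibody binds within that stretch, all three have the site, so switching tails cannot remove it. Tagged constructs would add nothing to this decision.

I will run fed and fasted samples on the same blot, stay within the linear range of detection, and normalize to a total protein stain. Then I will sum the isoform bands and report total kinase, using the antibody as labelled.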